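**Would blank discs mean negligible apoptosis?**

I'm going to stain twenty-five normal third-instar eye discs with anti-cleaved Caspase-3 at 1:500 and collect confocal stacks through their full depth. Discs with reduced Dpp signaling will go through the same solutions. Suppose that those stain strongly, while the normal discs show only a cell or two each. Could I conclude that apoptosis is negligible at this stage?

**Best answer**

Dying cells often sink basally and escape a single optical section, but full-depth stacks take care of that.

Look instead at the leap from detecting a lot to ruling out a little. Success with an intense signal doesn't tell you where a test stops responding. Your Dpp discs would vouch for the staining procedure, while the normal discs could still contain unlabeled dying cells. "Negligible" might then erase a real part of eye development.

Caspase-3 can give exactly this pattern while missing progenitor death just anterior to the furrow. With those data alone, say that few cells were labeled and that the marker may underdetect normal apoptosis.

To go further, stain sibling discs with anti-cleaved Dcp-1 at 1:200, separately because both antibodies are rabbit. Mark the furrow with phalloidin and measure the positive share of the eye field ahead of it at a constant threshold. Dcp-1 shows a band in some hands and next to nothing in others, for reasons still unknown, so see what your controls give. Even two blank stains would support only "little apoptosis was detected with either marker under these conditions."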